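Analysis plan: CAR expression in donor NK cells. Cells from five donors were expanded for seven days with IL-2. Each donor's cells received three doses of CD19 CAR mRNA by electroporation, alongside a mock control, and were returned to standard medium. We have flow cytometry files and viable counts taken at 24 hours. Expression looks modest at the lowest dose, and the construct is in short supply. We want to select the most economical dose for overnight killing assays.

Proceed with an ordinary dose-response analysis, matched by donor, and keep the standard medium.

Medium viscosity becomes a concern when NK cells are transduced with a vector such as BaEV-pseudotyped lentivirus, which must bind surface receptors to enter. In that setting, thickening to about 3 centipoise with methylcellulose improves delivery severalfold. These cells received mRNA through pores opened by an electrical pulse, so there is no receptor-binding step for thicker medium to assist.

1. Gate on live, single, CD56-positive, CD3-negative cells, and set the CAR threshold from each donor's mock sample.
2. Report viability, percentage positive and median fluorescence at each dose.
3. Multiply the viable NK count by the positive fraction to obtain the usable yield.
4. Plot yield against dose for each donor, and estimate within-donor differences with confidence intervals.
5. Select the lowest dose that supplies enough positive cells with acceptable viability across donors.

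The 24-hour reading is appropriate because mRNA expression is early and transient. Confirm target killing at the selected dose against the mock control.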